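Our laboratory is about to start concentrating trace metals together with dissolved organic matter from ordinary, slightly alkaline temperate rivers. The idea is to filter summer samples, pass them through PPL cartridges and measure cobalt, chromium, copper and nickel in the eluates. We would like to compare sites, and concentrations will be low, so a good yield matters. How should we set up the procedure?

PPL recovers more of all four metals from filtered temperate river water at pH 2 than at a natural pH near 8. Loading the water untouched seems the careful choice, but it yields only about half the copper and nickel and a quarter of the cobalt and organic carbon. Chromium comes out tens of times lower. Better retention of protonated ligands is probably part of the reason that acid helps.

Build the procedure as follows.

1. Pass each sample through a 0.7 µm filter, then adjust it to pH 2 using trace-metal-grade HCl. This adjustment is the step that raises your yield.
2. Run 500 mL through 200 mg of conditioned PPL, and collect the extract in about 1 mL of methanol. It should hold around a third of the carbon, and roughly a tenth at most of the total copper and cobalt.
3. Before the survey, split one typical water and extract it in replicate with and without acid. Compare each element separately. Do the same for any humic, naturally acidic, low-carbon or polluted site, and before adding iron or switching sorbent, as the gain may not carry over.
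4. Correct each treatment with blanks prepared at the same pH, paying particular attention to chromium, whose blank can be large.
5. Where organic binding is of interest, prepare four more acidified extractions: organic-free water and sample, each unspiked and spiked with inorganic metals. If the cartridge holds the spike without organic matter, it captures inorganic metal. If it holds the spike only in the sample, that suggests binding can form after the acid goes in.
6. Label the data "metal extractable by PPL at pH 2", since yield says nothing certain about the survival of native complexes.

Reserve natural pH for work on acid-labile complexes, the fraction extractable at ambient pH, or copper and nickel in mid-estuary. For your comparison of rivers, make pH 2 the standard.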